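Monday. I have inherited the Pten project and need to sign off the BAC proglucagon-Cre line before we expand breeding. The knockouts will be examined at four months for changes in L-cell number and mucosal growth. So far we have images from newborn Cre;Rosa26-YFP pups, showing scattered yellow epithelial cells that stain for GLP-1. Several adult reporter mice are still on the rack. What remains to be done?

The pups cannot settle this. The driver also marks hormone-negative mesenchyme inside villi, and those labelled cells only emerge over the first weeks of life. Losing a tumour suppressor there can apparently drive overgrowth, which I could easily blame on L cells. I need four-month-old tissue, including proximal duodenum.

Which stains would identify them? Chromogranin A, HuC/D and CD45 would only tell me what they aren't. I'll use GLP-1, vimentin and α-smooth muscle actin, since some carry one mesenchymal marker and some the other. A minority of L cells express vimentin too, so I'll judge position, shape and hormone together in confocal stacks.

The lamina propria gets its own tally from the outset, over many villi because labelling is patchy. Per mouse and region, I'll divide YFP/GLP-1 double positives by all GLP-1 cells for coverage, and by all YFP cells, stroma included, for specificity.

If cores are labelled, I'll test Pten expression and recombination in separated epithelium and stroma, then repeat the tracing in knockouts. Expression in both means confirming any phenotype with an epithelium-restricted driver.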